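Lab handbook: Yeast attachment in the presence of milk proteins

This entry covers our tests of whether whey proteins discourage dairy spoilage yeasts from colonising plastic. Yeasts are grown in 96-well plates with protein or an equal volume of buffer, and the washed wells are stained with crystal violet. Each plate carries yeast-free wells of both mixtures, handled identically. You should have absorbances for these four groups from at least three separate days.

Most people begin by subtracting each yeast-free mixture from its matching culture. Avoid this, because protein may retain more dye alone than among cells, and the excess then appears as reduced attachment. How often this happens with yeasts is unknown, so check each protein.

1. Graph the four uncorrected means. A protein-only reading clearly above the treated culture shows that the background is not additive. A lower reading leaves the question open.
2. Subtract yeast-free buffer wells from both cultures, so that protein-only staining cannot create a decrease.
3. Test D, treated minus buffer culture, across days, because days are the independent replicates.
4. Report I, yeast-free protein minus yeast-free buffer, as an interference control. If between none and all of it persists in cultures, the effect lies from D − I to D, apart from sampling error.
5. Confirm that untreated cultures stain clearly above the blank, since otherwise inhibition is undetectable.
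6. Describe D near zero as no detectable change in staining. Check positive values smaller than I by microscopy, because protein could account for them.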